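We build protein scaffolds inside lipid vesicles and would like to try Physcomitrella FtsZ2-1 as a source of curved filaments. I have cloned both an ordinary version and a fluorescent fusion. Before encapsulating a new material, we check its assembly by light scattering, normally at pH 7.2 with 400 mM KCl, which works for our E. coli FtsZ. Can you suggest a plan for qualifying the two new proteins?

Plan for an alkaline, modest-salt vesicle interior. Moss FtsZ2-1, like its partner FtsZ1-2, clumps at neutral pH and at elevated KCl, so your bacterial mixture could give a bright signal with no usable scaffold. A recipe based on plant stroma would also be a poor place to begin.

Qualify the ordinary version first. Isolate it in glycine buffer at pH 9.5 and remove its purification tag. Then bring it to 7.5 µM in 37.5 mM glycine, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, adjusted to pH 10. Use potassium hydroxide, since sodium reduces activity. Trigger assembly with 5 mM GTP at 25 °C and monitor 350 nm. The trace should climb after a pause and stay up through ten minutes. Use electron microscopy to establish that curved filaments appear only when GTP is present.

The little evidence available concerns tag-free protein, so your fusion may behave differently. Exchange a small portion into this buffer, spin it, measure the soluble fraction and repeat the assembly test. Finally, check that your fluorophore and membranes tolerate pH 10 for the length of an experiment.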